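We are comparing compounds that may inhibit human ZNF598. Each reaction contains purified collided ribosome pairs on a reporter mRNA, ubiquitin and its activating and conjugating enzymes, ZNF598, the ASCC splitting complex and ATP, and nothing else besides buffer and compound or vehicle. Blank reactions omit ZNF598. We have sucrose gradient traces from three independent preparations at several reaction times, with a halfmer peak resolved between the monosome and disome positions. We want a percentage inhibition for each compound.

Integrate the halfmer peak and subtract the blank, because in this mixture new halfmers are a direct product of splitting. The formula follows from where that peak can come from.

A halfmer is an mRNA carrying complete ribosomes plus an extra 40S subunit. Write its signal as H = B + S + U, where B is background, S comes from ZNF598-dependent splitting, and U is anything generated by another route.

In cells treated with anisomycin, U is substantial. Halfmers still form without ZNF598, possibly from initiation complexes waiting on the mRNA, so one scores the shift from polysomes into 60S and 80S instead. These reactions, however, contain no initiation factors, initiator tRNA or added pool of subunits. That route is unavailable, and the blank accounts for contaminants and spontaneous breakdown. Subtracting it leaves S.

If a constant proportion of split pairs retains its 40S subunit, S is proportional to the number split. The ratio of test S to vehicle S then gives the remaining activity. Proceed as follows.

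1. Choose a time at which the vehicle signal is well above the blank and still rising roughly linearly. An exhausted reaction would hide partial inhibition.
2. Integrate the halfmer peak with the same boundaries and baseline rule in every trace.
3. Divide by total ribosomal absorbance to obtain H, which corrects for loading.
4. Calculate percentage inhibition as 100 × (Hvehicle − Htest)/(Hvehicle − Hblank).
5. Repeat the calculation for each preparation, and report the mean and spread.

A test reaction matching the vehicle scores 0%, and one matching the blank scores 100%. Confirm that disomes are lost as halfmers appear. The score describes the whole reaction, so assigning a hit to ZNF598 itself requires excluding effects on the other enzymes.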